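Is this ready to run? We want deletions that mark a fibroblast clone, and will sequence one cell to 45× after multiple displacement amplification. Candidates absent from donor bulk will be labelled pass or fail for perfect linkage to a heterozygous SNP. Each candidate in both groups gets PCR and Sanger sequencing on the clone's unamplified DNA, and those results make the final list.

Your pass label is an all-or-nothing test, and such tests tend to fail real cases with slightly untidy evidence. In single-cell data, a mismapped or mis-clipped read from a true deletion can look like reference, so insisting on perfect linkage loses about 30% of real deletions.

For that loss to occur, though, failure has to remove a candidate before it gets an independent examination. Yours all go on to be tested in DNA that never went through whole-genome amplification. A clonal deletion with one stray read will be labelled a failure and still reach the list through its Sanger result. Run the plan as written.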